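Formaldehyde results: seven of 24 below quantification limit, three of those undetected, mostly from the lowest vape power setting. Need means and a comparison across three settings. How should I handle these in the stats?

Keep all 24 and treat the seven as censored observations. Fit a lognormal censored regression with power setting as a factor, entering the three non-detects as below the detection limit and the other four as between the detection and quantification limits. In R, survreg handles this with interval2 coding. If the lab can supply numerical estimates for those four, use them instead.

Compare settings with a likelihood ratio test, then report pairwise ratios of geometric means with adjusted confidence intervals. For arithmetic means, which suit exposure estimates, use exp(μ + σ²/2) from the fitted log-scale parameters. Convert each limit to the same units as its result, especially if puff counts varied, and account for device or coil if these were reused.

The lowest setting is the weak point. If it has fewer than about three quantified results, its mean depends heavily on the model, so give bounds by setting the censored values to their lowest and then highest possible values. A Kruskal-Wallis test, with everything below a common quantification limit tied, is a good fallback comparison.

Dropping the seven would inflate the low-power mean, and substituting half the limit is best kept as a sensitivity check. Report both limits and the number censored at each setting.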